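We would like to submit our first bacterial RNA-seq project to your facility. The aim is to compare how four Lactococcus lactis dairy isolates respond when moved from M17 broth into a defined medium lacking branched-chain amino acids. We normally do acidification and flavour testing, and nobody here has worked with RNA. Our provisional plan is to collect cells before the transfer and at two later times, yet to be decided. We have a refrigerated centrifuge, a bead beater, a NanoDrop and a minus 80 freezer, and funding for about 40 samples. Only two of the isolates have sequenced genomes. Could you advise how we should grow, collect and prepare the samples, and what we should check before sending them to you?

We suggest four isolates, three time points and three independent cultures, making 36 samples with four spare. Collect before transfer and at about 15 and 60 minutes. Ideally, grow cells in complete defined medium first, because moving directly from M17 changes many nutrients at once. If the M17 shift matters, replace one later point with a time-matched transfer into complete defined medium.

Grow at 30 °C without shaking to OD600 0.4 to 0.5, using the same sugar throughout. Pellet briefly, wash once and resuspend in prewarmed medium. Mix each 5 ml sample immediately with two volumes of RNAprotect Bacteria, leave five minutes, pellet and store at minus 80 °C.

Bead beat in kit lysis buffer with 0.1 mm beads for three 45 second bursts, cooling between them. Purify on columns with DNase treatment, using gloves and RNase-free plastics. Practise on spare cultures first, and add a lysozyme step if yields are poor.

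Aim for 1 µg at 50 ng/µl or more, with A260/280 near 2.0 and A260/230 above 1.8. A NanoDrop cannot show degradation, so send us trial extracts for an integrity check, aiming for RIN 7 or higher. Ship on dry ice and request bacterial rRNA depletion.

Please also have the other two genomes sequenced now, as dairy isolates differ in plasmids and often carry defective branched-chain amino acid pathways.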